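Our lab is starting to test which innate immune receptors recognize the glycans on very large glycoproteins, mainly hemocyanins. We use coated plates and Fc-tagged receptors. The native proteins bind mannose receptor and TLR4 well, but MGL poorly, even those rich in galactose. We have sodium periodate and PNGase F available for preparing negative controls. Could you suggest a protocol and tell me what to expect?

Poor MGL binding despite abundant galactose is the telling detail, because it suggests ligands that are present but inaccessible. Periodate requires vicinal diols, which 3-substituted galactose and GalNAc lack. It can therefore spoil outer sugars while leaving inner ones intact and perhaps more reachable. You cannot assume it gives a negative control.

1. Write down a prediction for every pair. After oxidation, expect mannose receptor and TLR4 binding to decline, but MGL binding to increase on galactose-rich hemocyanins. A protein without suitable residues should stay negative. PNGase F will probably lower the first two and leave MGL about the same. Unmasking has not been proved, and other proteins may respond differently.

2. Put native, mock-treated, oxidized, and digested samples on the same plate. Vary the periodate concentration, since dose may determine whether exposure or destruction dominates.

3. For proteins that aggregate on denaturation, use 130 mM glycine with 2.5 mM EDTA at pH 8.6. Warm to 60 °C for 15 minutes, cool, and incubate with PNGase F at 37 °C for 24 hours. Add calcium back before assaying. The enzyme will not remove O-glycans or core α1-3-fucosylated N-glycans.

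4. Carry a dissociated sample through without enzyme. Oligomers can fall apart on losing N-glycans, while oxidation tends to join subunits through Schiff bases.

5. Survey the surviving sugars by applying a varied panel of labeled lectins to coated wells. Gels and amine-reactive labeling are unreliable for oxidized protein.

6. Investigate increases before discarding them. Compare your other Fc-tagged receptors on that preparation, and try MGL on an oxidized glycoprotein that does not bind it. General aldehyde capture should not favor particular pairs. Then reduce leftover aldehydes and verify that EDTA and competing sugar inhibit MGL binding to the oxidized sample.

Describe both treatments as incomplete when you write this up. A signal that survives or grows does not demonstrate glycan-independent recognition.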